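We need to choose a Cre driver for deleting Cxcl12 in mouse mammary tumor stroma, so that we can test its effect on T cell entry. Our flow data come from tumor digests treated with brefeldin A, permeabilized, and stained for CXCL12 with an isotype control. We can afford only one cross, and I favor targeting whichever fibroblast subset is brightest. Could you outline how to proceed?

Permeabilized cells stain for the CXCL12 they have captured as well as the CXCL12 they made, regardless of brefeldin A or a clean isotype. You could therefore delete the gene in cells that barely express it.

Before breeding, stain matched aliquots either intact and cold or after permeabilization. For each subset, subtract the surface median from the total, both background-corrected, and measure Cxcl12 RNA in sorted cells. Choose the driver whose subset has both high estimated internal protein and abundant transcript. Evidence for unequal capture comes from melanoma, so let your own measurements decide.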